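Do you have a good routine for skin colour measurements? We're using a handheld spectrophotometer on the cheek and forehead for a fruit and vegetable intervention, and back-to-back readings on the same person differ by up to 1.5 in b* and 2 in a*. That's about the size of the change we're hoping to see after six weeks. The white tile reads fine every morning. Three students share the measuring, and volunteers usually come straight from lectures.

Probe pressure and placement are the likeliest causes, since the readings differ back to back. Pressing squeezes blood out of the skin, which particularly affects a*, and cheek colour varies over a centimetre. Flushing after the walk over adds slower drift. The tile reveals none of this.

Seat volunteers for 15 to 20 minutes at a steady room temperature, removing any makeup at the start. Define sites from facial landmarks, use the largest aperture that sits flat, and touch just firmly enough to exclude light. Average three to five readings per site, lifting for about ten seconds between them. Keep the settings fixed, such as D65, 10° observer and one specular mode, and give each volunteer the same operator and time of day.

To find the culprit, have all three students measure five people on arrival and after resting. Scatter within a student points to technique, offsets between students to differing pressure or sites, and a shared drift to settling. Aim for repeats within about 0.5. Practising against a kitchen scale helps everyone learn the same light touch.

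Make b* your primary outcome, since carotenoids mainly add yellowness, and record sun exposure and fake tan. Add the palm too, which shows carotenoids well, barely tans and gives you a fallback if the cheek stays noisy.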